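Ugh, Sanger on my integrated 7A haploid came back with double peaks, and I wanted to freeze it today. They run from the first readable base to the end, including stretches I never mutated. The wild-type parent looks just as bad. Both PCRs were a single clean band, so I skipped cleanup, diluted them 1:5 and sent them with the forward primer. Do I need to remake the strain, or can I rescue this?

You almost certainly don't need to remake it, so freeze it today and label it unverified. The parent fails the same way, which points to the sequencing prep. Most likely, leftover reverse PCR primer is generating a second read on top of the forward one. A 1:5 dilution can leave enough to do that, even with a perfect band.

Clean up the remaining PCR on a spin column, or add 2 µL of ExoSAP-IT to 5 µL of product and incubate for 15 minutes at 37°C, then 15 minutes at 80°C. Resubmit mutant and parent with forward and reverse primers in separate tubes, at your facility's recommended amounts, typically about 10 ng of product per 500 bp. Make sure the reads cover all seven sites, remembering that the first 30 to 50 bases are usually poor.

If only the forward reads stay mixed, that primer is probably binding twice or is a bad stock, so use a fresh internal one. If both directions stay mixed, suspect a second product of similar size and reamplify with different primers.

The strain only becomes suspect if the parent cleans up and the mutant shows double peaks specifically at your mutated codons. That suggests a mixed colony or a retained wild-type copy, so streak for singles and sequence a few before rebuilding anything.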